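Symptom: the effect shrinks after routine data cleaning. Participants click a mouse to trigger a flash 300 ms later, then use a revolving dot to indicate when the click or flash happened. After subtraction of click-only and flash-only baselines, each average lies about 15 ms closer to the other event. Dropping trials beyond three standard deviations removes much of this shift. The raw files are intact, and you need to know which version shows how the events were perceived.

Restore the dropped trials and model each person's full distribution. Neither average settles the question. Answering about the wrong event once in twenty trials yields roughly 300/20 = 15 ms of shift. Trimming can miss those answers and can also delete real, intermittent binding.

1. Set the click to time zero. Derive fixed normal curves from each baseline's mean and variance, placing the flash curve at 300 ms plus its bias. These are your null.

2. Fit a mixture in which answers come from the wrong curve with probability p, common to both judgments.

3. Fit causal-inference alternatives with a free causal prior, using about 100,000 simulated signal pairs. Probability matching integrates the signals as often as they seem linked, while model averaging weights integrated and raw estimates by that probability.

4. Calculate AIC = 2k − 2 ln(maximum likelihood), where k counts free parameters. Margins under about 2.5 are inconclusive.

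5. Give p, the number of people favoring each model, and group results with and without the mixture group. Label an unplanned exclusion as exploratory.

The causal variants can be hard to separate, so test recovery at your trial count.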